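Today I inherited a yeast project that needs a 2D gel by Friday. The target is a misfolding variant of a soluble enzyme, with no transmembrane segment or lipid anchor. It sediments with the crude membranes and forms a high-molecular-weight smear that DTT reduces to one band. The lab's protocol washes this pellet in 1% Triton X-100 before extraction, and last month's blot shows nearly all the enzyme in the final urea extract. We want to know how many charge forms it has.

I should first decide whether the wash suits this target. Triton is a risk when disulfide-linked aggregates are embedded in yeast membranes, because it can enlarge them beyond what focusing buffer will dissolve, probably by baring their transmembrane segments. For such a protein I would keep detergent out of the washes.

This enzyme has no membrane anchor, and the blot already shows it dissolving after the wash. I will follow the protocol and let Triton remove unwanted lipids and membrane proteins.

After washing in 1% Triton, I will spin the material down, rinse it in plain low-salt buffer, and drain it well. Next comes an hour of mixing at room temperature in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, with the DTT fresh so that it opens the disulfides. I will clarify at 16,000 × g for 45 minutes at 20°C and load the supernatant with 0.5% ampholytes. Dissolved protein does not always focus, so I will blot the 2D gel before counting spots.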